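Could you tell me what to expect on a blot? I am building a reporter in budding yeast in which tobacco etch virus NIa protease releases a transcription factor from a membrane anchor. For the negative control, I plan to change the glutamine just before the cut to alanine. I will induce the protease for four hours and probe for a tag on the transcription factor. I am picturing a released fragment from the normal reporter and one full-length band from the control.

An NIa site can still be cut after its P1 glutamine becomes alanine. This happens with Arabidopsis EML2 in leaves, with both turnip mosaic and plum pox proteases, although the same change protects some other substrates. For your protease in yeast it is a risk to check, so you may see either a single band or a released fragment in the control lane.

Add a different tag to the anchor end, because one product may barely accumulate. Then prepare four cultures, pairing each reporter with active protease and with catalytically inactive protease. Induce all four as you plan to in the real experiment, and probe for both tags. Look for fragments, since a strong full-length band can persist while part of the protein is being cut.

If the normal reporter is well cut and the mutant yields no fragments, keep your control. If the mutant yields fragments of about the normal size only with active protease, first try making P2, the preceding residue, alanine as well, and repeat the four cultures with that version.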